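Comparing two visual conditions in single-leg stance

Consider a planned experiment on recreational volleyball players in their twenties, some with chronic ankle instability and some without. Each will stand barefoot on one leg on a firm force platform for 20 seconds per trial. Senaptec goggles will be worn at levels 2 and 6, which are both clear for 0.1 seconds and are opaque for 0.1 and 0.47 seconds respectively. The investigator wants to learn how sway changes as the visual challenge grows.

A level number is not a measure of difficulty. Either of these levels should raise sway velocity by roughly half over normal vision, yet level 6 can fail to produce more sway than level 2. In chronic ankle instability, level 2 can even give faster sway and distinguish patients better, although the evidence is thin.

The pattern is known with level 2 presented first, and its cause is unresolved. Rapid flicker may disturb balance, or the added occlusion may remove little of use. Practice could also conceal the difficulty of the second level.

First, describe the stimuli. Divide the opaque time by the whole cycle to obtain occlusion, and take the reciprocal of the cycle in seconds to obtain frequency. Level 2 gives 50% at 5 Hz, and level 6 gives 82.5% at 1.75 Hz. Since both properties change, a difference cannot be ascribed to occlusion alone.

Second, and most important, verify the ranking. Pilot both levels in both orders, where safe, in players from each group. Include eyes-open and eyes-closed trials, and compare sway velocity and failures. If the earlier level is worse regardless of which it is, add familiarization. If level 6 is otherwise no harder, try milder settings or flicker-free dimming, and check those too, since neither is an established remedy.

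Third, counterbalance the main experiment and record every failed trial. Discarding failures may hide the largest sway, while repeating them adds practice and fatigue.

Fourth, express each result as 100 × (strobe − normal) / normal. Enter level as a category and test the group-by-setting interaction before combining players, because pooling can conceal a group difference.

Describe the levels as a growing challenge only if level 6 is reliably harder in both orders. Failing that, use one level for a visual challenge, or foam of 110 and then 60 kg/m³ for rising overall difficulty.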